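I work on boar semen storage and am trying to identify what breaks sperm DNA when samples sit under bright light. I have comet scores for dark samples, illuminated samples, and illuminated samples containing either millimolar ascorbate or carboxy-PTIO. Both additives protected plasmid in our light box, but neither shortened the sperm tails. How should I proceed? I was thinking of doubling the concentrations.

Comparing illuminated samples with and without additive is customary, but it overlooks damage from the additive itself. In lymphocytes, carboxy-PTIO can cause roughly 60% comet damage, with or without plasma treatment, despite protecting plasmid. Evidence on both your compounds is mixed, and each appears protective in some systems, so test them in sperm.

Before doubling anything, incubate each in darkness under otherwise identical conditions, beside extender, solvent and positive controls. If tails increase, lower the dose and reverify plasmid protection, or change compounds. Your negative result is interpretable only with clean dark controls.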